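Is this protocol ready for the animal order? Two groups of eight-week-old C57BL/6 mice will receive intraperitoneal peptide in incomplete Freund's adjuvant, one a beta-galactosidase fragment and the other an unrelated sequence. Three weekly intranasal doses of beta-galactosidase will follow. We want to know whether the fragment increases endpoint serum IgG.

I notice that no arm shows what happens without the kind of thing we're testing. When every subject gets some version of a treatment, benefit from one version looks identical to harm from the other.

Here harm from the unrelated sequence would make an ineffective fragment look useful. Such peptides can reduce later anti-protein titers about threefold, though the frequency and mechanism aren't established. Neither a homology search nor a negative test after priming would clear ours.

I'll enlarge the order to include a concurrent adjuvant-only group, given the same three protein doses, so that we can see which peptide group moved. We'll analyze log10 titers by ANOVA with Tukey intervals. If only the unrelated group is displaced, and downward, that is control suppression. The fragment gets credit only if it outperforms both comparators.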